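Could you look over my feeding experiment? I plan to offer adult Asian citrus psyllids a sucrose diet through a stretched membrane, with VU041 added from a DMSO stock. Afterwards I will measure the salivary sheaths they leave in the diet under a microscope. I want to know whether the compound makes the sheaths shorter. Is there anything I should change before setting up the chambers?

Your preparation is suitable. VU041 can appear inactive when it is applied to psyllids as a droplet or dried leaf residue without surfactant, which is why those contact assays call for 0.01% Tween-80. You are delivering it in food, and its shortening of salivary sheaths appears without surfactant, so DMSO is an adequate carrier.

Give control chambers the same sucrose and DMSO concentrations and the same feeding time. Measure sheaths without knowing the treatment, and compare lengths using chambers as replicates. Go ahead with the diet as you have designed it.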